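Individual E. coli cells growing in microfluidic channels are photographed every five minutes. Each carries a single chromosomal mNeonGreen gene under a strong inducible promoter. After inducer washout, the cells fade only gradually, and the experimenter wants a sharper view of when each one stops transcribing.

Brightness equals synthesis times the fraction surviving to maturity, divided by the removal rate. A degradation tag sharpens shutoff by raising removal, but also lowers survival. Plasmids supply enough protein to afford this. One gene copy may not, so the usual intermediate tag, AAV, can leave cells invisible. Therefore start with the milder ASV, which already gives tag-sensitive mNeonGreen a half-life of about an hour. Since findings differ among laboratories, image it beside untagged and nonfluorescent cells, block translation, and time the halving of the background-corrected ratio of tagged to untagged brightness.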